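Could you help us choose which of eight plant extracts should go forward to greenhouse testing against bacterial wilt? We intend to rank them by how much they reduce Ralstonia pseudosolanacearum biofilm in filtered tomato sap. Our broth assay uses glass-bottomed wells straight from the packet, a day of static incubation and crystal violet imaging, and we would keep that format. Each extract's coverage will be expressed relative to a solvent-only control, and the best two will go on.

Before adding any extract, make sure your control forms enough biofilm in sap for a reduction to be visible. On bare glass, Ralstonia can produce only microcolonies in tomato sap despite forming thick biofilm in broth. Your ranking could then rest on ratios of tiny numbers, and you might discard a useful extract.

Compare sap with broth in your present wells, recording growth too. If sap biofilm is ample, screen there. If not, test a carboxymethyl cellulose (CMC)–dopamine coating against bare glass. It lifts coverage roughly sixfold for the one strain in which the effect is known. Budget a week for preparation.

1. Make 10 mg/mL sodium CMC in 0.1 M MES at pH 5.5, then add one-third volume of ethanol. Add one molar equivalent of DMTMM, wait 15 minutes, and add 0.7 equivalents of dopamine hydrochloride. Stir in the dark for one day at room temperature.
2. Dialyze against 1% NaCl for two days, followed by water for three. Freeze-dry and keep at −20°C. Verify bound dopamine by absorbance at 280 nm.
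3. Take up the product in water at 20 mg/mL, with 20 µL of 1 M NaOH per mL. Leave it on the glass overnight at 37°C, give three water rinses, and check a spare well with Calcofluor White.
4. Start sap cultures at OD600 0.1 on both surfaces and hold at 28°C for 24 hours. Give every condition a cell-free twin, since stain in the coating would count as biofilm.
5. Draw off the liquid, apply 1% crystal violet for 25 minutes, and wash three times. Image at least ten fields per condition and subtract the twin's coverage.

If coating brings no net gain, postpone the screen and examine nutrients, time and flow. If it does bring one, rank the extracts on coated glass, each with its own blank.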